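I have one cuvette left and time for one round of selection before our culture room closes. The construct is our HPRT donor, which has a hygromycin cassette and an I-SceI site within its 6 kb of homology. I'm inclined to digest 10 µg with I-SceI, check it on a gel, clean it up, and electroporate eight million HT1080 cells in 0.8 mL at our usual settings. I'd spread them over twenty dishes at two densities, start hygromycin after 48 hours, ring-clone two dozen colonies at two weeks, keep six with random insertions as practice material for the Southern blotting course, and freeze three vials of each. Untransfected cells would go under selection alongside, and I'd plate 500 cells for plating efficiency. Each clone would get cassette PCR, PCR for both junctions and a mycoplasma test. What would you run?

Cutting inside the homology makes your donor recombinogenic at HPRT, which might seem at odds with wanting random insertions. In HT1080 cells, though, random integration should still outnumber targeting by a wide margin, because you are cutting only the plasmid and leaving the chromosome intact. I would expect nearly all of your two dozen clones to be the kind you want.

A negative junction PCR is weak evidence by itself, since those products are usually longer and harder to amplify than the cassette product. That would matter if you were measuring targeting frequency. Here, targeted clones are unlikely to begin with, and one that slipped through would simply give the class an interesting lane. Tandem copies or rearranged insertions would also make serviceable practice material.

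Your untransfected cells may not share the pulse or the exact density of the selected dishes, but healthier, unpulsed cells should be at least as hard to kill, and cassette PCR backs up the selection. Likewise, 500 sparsely plated cells may not survive as crowded ones do, but that only affects a frequency estimate on which your choice of clones does not depend.

Yield is the least certain part. Even so, eight million cells and 10 µg of linear DNA at established settings should give comfortably more than 24 colonies. The gel check protects your only cuvette from a failed digest, the two densities improve the odds of well-separated colonies, and picking four times what you need allows for losses during expansion.

Run it exactly as you have described, and freeze six healthy clones that are cassette-positive, negative at both junctions and free of mycoplasma.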